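Lysine-free reporters are meant to reveal aggregation of proteins stalled on ribosomes, by removing the sites that mark them for disposal. But GFP without lysines also accumulates poorly, possibly from misfolding, which may conceal the aggregates. In general, a component removed for one reason may have been doing other work.

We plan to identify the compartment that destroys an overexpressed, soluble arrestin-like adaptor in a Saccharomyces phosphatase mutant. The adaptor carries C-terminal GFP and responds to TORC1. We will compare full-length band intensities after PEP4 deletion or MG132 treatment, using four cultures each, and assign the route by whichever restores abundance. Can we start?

The parts match as follows:

- **The removed component** is lysine there, and Pep4 here.
- **The intended loss** is a disposal route in both.
- **The extra loss** may be folding there, and a destabilizing nutrient signal here.
- **The errors** run opposite ways, with aggregation understated and the vacuole's direct role overstated.

A sturdier carrier can help the stalling reporter, but wouldn't correct a change in the cell's signaling.

Deleting PEP4 can restore near wild-type abundance with no trace of the protein in the vacuole, so add three measurements before starting. Measure vacuolar and cytoplasmic fluorescence separately, using CMAC. Check the Pep4-positive mutant for luminal signal and free GFP near 27 kDa. Compare mobility with and without phosphatase treatment, since reduced phosphorylation after deletion suggests indirect rescue. Assign the vacuolar route only when recovery is accompanied by vacuolar accumulation and Pep4-dependent GFP release.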